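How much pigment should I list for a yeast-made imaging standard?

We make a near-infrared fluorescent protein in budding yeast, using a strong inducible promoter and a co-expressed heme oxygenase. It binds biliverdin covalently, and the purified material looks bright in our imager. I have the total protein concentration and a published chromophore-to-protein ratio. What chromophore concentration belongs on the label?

People usually multiply protein concentration by the published ratio, but that treats loading as fixed when it can change severalfold with expression level. Strong expression may exhaust the available biliverdin. Instead, obtain a denaturing intact mass spectrum covering both empty and loaded (+583 Da) chains. Assuming comparable ionization, multiply your chain concentration by loaded/(empty + loaded), using deconvoluted intensities. If loading is poor, try a tenth of the inducer, then add excess biliverdin to that protein and repurify. The evidence comes from smURFP in bacteria, so verify each change in yeast by remeasuring.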